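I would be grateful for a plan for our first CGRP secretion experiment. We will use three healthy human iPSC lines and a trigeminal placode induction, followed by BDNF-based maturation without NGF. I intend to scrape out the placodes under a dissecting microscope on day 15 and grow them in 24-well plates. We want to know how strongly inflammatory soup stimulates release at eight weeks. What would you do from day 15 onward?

Collecting only the placodes is the usual approach, but it removes the cells your neurons need to keep making CGRP. Expression largely disappears soon after picking, even if it was clear on day 15. Matrigel and forskolin reduce apoptosis in picked placodes compared with polyornithine/laminin, but the CGRP still goes. We do not know whether the surrounding flat cells provide an instruction or general support. Keeping them works in either case.

Start by treating the entire day 15 dish with Accutase. Collect clusters and flat cells together, count them, and seed Matrigel-coated wells at 200,000 cells/cm². Those settings work, though they have not been shown to be the best. The passage itself will not cost you CGRP, and unpassaged cultures overgrow.

Next, maintain the cells in medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Continue to day 55 or later, so your eight weeks is enough. Your wells will stay mixed, and you should resist tidying them by sorting or with antimitotics.

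Then give parallel wells soup or vehicle for 24 hours and measure CGRP in the medium by ELISA. Include a four-hour exposure to 80 mM KCl as your positive control. Hold forskolin constant across treatments, since it triggers release on its own. Most neurons should be CGRP-positive, and soup can raise release roughly threefold. The method works across several healthy lines, but it is established with only one induction and one medium, so confirm the response with yours.

If purity matters later, divide one differentiation into whole and purified arms with identical dissociation, density, matrix and medium. Stain for CGRP and TUJ1 one to two weeks on, and compare soup-evoked release per neuron on day 55. If both pass, purify as you like. If neither does, examine your induction and assay. For this first experiment, replate everything and leave it mixed until harvest.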